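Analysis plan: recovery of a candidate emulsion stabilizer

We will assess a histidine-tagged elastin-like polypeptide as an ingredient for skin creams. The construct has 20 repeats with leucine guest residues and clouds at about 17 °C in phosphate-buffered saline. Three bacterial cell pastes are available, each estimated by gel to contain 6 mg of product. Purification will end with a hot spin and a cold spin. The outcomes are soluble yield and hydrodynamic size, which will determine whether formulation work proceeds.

Rationale. Short, hydrophobic chains of this kind can stay aggregated well below their clouding temperature, even where longer relatives dissolve. Gentle cold mixing could therefore leave product in the discarded pellet, and we would mistake a handling loss for a poor candidate. Our principal safeguards will be minimal warm time and sonication on ice before the cold spin.

Preliminary check. Findings are inconsistent across laboratories, and the settings below derive from one family of tagged proteins without quantified yields. The analyst will first verify recovery on a small portion, and will do so again before any work above 1 mg/mL. A reserved aliquot will be held cold overnight, since slow dissolution has not been excluded.

Processing.

1. Cells will be lysed in 8 M urea and the product captured by metal affinity, with the aim of needing only one thermal cycle.
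2. Each batch will be cycled in more than 15 mL to remain below 0.4 mg/mL. We will not rely on later dilution to rescue precipitate.
3. Heating will stop once the protein aggregates. Centrifugation and chilling will follow immediately, and any time at room temperature will be logged as warm exposure.
4. Pellets will receive ice-cold buffer and 30 minutes of bath sonication, extended if necessary, with ice maintained throughout.

Decision rule. Unspun aliquots will undergo dynamic light scattering at 5 °C in prechilled cuvettes. Sizes below about 10 nm will count as dissolved, and hundreds of nanometers or more as aggregated. Where contaminants could contribute to scattering, a gel of supernatant and pellet from a small test spin will decide. Batches with insoluble product will receive more cold buffer and further sonication before centrifugation.

Reporting. Yield will be calculated as final supernatant concentration multiplied by volume. Concentrated frozen stocks will be sonicated on ice after thawing and before sizing.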